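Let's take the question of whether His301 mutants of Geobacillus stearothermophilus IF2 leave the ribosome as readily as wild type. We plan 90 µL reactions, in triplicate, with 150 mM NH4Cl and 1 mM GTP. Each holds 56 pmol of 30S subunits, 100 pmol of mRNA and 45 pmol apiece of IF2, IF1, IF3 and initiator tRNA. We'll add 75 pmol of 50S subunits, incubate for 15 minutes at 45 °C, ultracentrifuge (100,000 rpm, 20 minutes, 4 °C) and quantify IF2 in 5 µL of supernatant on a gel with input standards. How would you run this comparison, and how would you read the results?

Let's start with what we can see. IF2 is at 0.5 µM, so complete release gives 2.5 pmol, roughly 200 ng, in our sample. That is measurable, and we have enough ribosomes for retention to deplete it substantially.

Could free IF2 sediment? At roughly 400,000 g in cold buffer, a protein this size moves about a millimetre in 20 minutes. Our liquid is only a few millimetres deep, so we might lose roughly a quarter to a third. That matters for absolute release, but point mutants should sediment like wild type, leaving plenty of signal for comparison.

Could bound IF2 escape during the spin? Ribosomes should pellet within about five minutes, in the cold and without dilution or washing. We could lose weak complexes, but are unlikely to erase stable retention.

We'd run all variants together in the same buffer, with around 7 mM magnesium, and sample promptly at a fixed depth. For each protein, we'd spin a ribosome-free reaction to define fully free IF2 and reveal any aggregation, and a reaction with nonhydrolysable GTP as the retained reference. The latter also checks that a mutant binds in the first place. We'd use the input standards to calibrate the gel, then express recovery relative to the spun ribosome-free sample.

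We expect wild type with GTP to be mostly free. Less supernatant IF2 for a mutant means greater ribosome retention, consistent with impaired release. Equal recovery, with binding confirmed, means comparable release by 15 minutes, although differences on a scale of seconds would require a kinetic assay.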